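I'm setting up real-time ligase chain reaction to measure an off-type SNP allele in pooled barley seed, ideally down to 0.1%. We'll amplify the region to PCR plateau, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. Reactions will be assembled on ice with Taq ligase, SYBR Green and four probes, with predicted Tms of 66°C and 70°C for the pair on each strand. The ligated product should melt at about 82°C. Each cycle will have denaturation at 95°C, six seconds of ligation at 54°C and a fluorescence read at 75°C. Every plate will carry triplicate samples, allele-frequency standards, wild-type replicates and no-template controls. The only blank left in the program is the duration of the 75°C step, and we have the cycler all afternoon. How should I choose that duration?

Taq ligase is still active at 75°C, so your read step is also potential reaction time. In SYBR qPCR, a hot read can be generous at little cost, because extension is essentially finished. Your reaction relies on a ligation window of only six seconds to favor matched nicks over slower mismatched and template-independent joining. A routine read of 20 or 30 seconds would be several times that window.

That wouldn't matter if all the probes were fully melted, but 75°C is only five degrees above your higher predicted Tm. Melting is gradual, SYBR Green and magnesium stabilize duplexes, and adjacent probes stabilize each other by stacking across the nick. I'd therefore expect some probes to keep binding and being joined during the read. The higher temperature should favor matched probes, so I can't be sure how much background this adds. Still, any wrongly joined product becomes a perfect template in later cycles, and at 0.1% you have a thousand wild-type targets for every off-type one.

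There is little to gain in return for that risk. Short probe duplexes melt quickly once the well reaches temperature, while a product melting at 82°C should stay mostly paired, so waiting should barely improve the contrast. A longer hold also doesn't normally lengthen the optical exposure.

The other obvious sources of trouble are reasonably covered. Exonuclease and phosphatase remove the primers and nucleotides that would let carried-over polymerase keep working, heat inactivation protects your probes, and assembly on ice limits ligation before cycling. Loss of ligase activity should come mainly from the 95°C steps. Your standards will account for a consistent change in efficiency, but they can't recover a 0.1% signal once it merges with the wild-type background.

I'm fairly confident that an afternoon spent comparing hold times would buy you little. Set the step to the shortest hold that your cycler allows with acquisition, usually a few seconds plus the scan. Read only the SYBR channel, with the same scan settings on every plate, since scanning also counts as time at 75°C. On the first plate, confirm that the 0.1% standard comes up clearly ahead of all the wild-type replicates before you report samples at that level.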